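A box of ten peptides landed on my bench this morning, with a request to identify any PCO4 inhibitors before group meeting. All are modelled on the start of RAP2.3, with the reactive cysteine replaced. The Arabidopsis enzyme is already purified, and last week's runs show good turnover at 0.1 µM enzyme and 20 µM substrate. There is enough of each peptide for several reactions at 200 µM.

These are meant to bind like substrate without turning over, which makes mixing order my main decision. Ordinarily I'd preincubate. But prior contact with a mimic can push PCO4 to several times its control rate, and I could end up presenting an inhibitor as an activator. Holding vehicle wells equally long wouldn't fix a change that requires the peptide.

I'll therefore premix each candidate with substrate and let the enzyme encounter both at once. Alongside, I'll run six-minute enzyme-candidate preincubations at 25 °C. Both versions get vehicle and an unrelated peptide. That comparison matters because the evidence is narrow and my series may behave differently.

I'll take slopes only where each trace is linear and express them as fractions of the corresponding vehicle slope. My hits will be simultaneous-addition values below one by more than control noise, followed by titrations mixed the same way. A value around one could still hide binding. Larger fractions after preincubation would point toward priming, and smaller ones toward slow inhibition. I'll also assay freshly diluted enzyme to see whether apparent gains just reflect better survival during the wait.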